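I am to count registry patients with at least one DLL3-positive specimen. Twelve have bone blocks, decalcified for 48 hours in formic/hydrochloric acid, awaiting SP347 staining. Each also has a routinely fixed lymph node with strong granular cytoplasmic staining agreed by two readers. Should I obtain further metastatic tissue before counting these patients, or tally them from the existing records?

Reader subjectivity is no obstacle, as two people agree on strong staining.

The bone blocks give me pause, because severe processing can both erase a signal and manufacture one. For reasons unknown, prolonged formic/hydrochloric acid weakens real SP347 staining and can give negative cells stained membranes. Membranous-only bone results would thus be indeterminate, and could inflate my count if anyone qualified through them alone.

But nobody here does. Each patient already meets the definition through an undecalcified node. Whether the bone is truly positive, falsely positive or blank, that patient still has at least one positive specimen. I'm making no claim about the bone lesions themselves, so more tissue couldn't change the total. I'll use the existing records and count all twelve.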